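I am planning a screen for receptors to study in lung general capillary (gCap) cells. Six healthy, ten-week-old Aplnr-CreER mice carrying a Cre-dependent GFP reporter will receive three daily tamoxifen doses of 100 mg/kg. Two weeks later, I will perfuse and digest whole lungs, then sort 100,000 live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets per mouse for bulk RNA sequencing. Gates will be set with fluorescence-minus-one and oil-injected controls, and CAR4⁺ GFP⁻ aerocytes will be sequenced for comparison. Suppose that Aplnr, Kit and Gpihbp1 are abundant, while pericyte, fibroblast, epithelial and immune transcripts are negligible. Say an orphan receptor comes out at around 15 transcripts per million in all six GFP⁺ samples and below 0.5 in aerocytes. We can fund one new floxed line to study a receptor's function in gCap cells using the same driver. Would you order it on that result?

Your result would make a good case that the transcript is in the GFP⁺ sample. Fifteen transcripts per million from 100,000 cells in all six mice is well clear of sampling noise. Pericyte fragments and other passengers can survive a singlet gate, but their markers are negligible. Digestion and tamoxifen can alter expression, although the two-week wait and the similarly treated aerocytes make a general response to either less worrying.

But which endothelial cells are supplying it? Your sort defines gCap cells by CD31 and a history of Aplnr expression. Aplnr separates them well from aerocytes, yet a whole lung also contains arteries, veins, lymphatics and the systemic vessels around the airways. I would not assume that three substantial tamoxifen doses spare all of these, particularly venous and systemic endothelium. Even modest Cre expression can switch the reporter on permanently, and those cells would pass every gate. Your oil and fluorescence controls establish that the GFP is real and induced, without identifying the vessel it came from.

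Abundant Aplnr, Kit and Gpihbp1 show that gCap cells dominate, but a minority is enough here. If 3% of the RNA came from venous cells expressing the receptor at 500 transcripts per million, you would measure 15 with none in gCap cells. That mixture would recur in each mouse because the driver and sort are the same. The aerocytes would still be negative, and your contamination markers would still look clean.

In that case, you would spend your only line deleting a gene from gCap cells that never use it. You might find nothing, or the same driver might delete it in those other vessels and produce a phenotype you would wrongly assign to capillaries.

The receptor may well be in gCap cells, but these data cannot tell me, so I would not order yet. First run fluorescent in situ hybridization for it with Kit and a general endothelial marker, on sections containing alveoli, large vessels and airways. If the signal is spread through alveolar gCap cells, place the order.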